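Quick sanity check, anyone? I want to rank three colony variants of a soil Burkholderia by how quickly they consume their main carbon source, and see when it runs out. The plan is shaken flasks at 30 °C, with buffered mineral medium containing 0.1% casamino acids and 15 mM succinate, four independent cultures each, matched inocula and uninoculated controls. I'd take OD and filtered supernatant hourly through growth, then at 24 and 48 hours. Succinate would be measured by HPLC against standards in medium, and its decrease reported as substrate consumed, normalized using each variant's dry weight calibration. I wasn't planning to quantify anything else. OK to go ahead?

Succinate at 15 mM supplies 60 mM carbon, while 0.1% casamino acids supplies very roughly half as much. The supplement can therefore support appreciable growth, and the question is whether leaving it unmeasured could falsify the ranking.

If one variant appeared to consume succinate fastest, better growth on amino acids might be part of the reason. Its succinate would nevertheless really be disappearing faster, because HPLC measures the compound directly, and normalizing to biomass accounts for having more cells. The supplement would undermine a yield per mole of succinate or a total carbon balance, but neither is proposed. A false lead could also come from a heavier inoculum or from colony variants scattering light differently, and the matched inocula and separate dry weight calibrations address both. Uninoculated flasks reveal abiotic loss or evaporation, standards in medium account for matrix effects, and filtration stops consumption once a sample is taken.

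If a variant instead appeared slow, it might be using amino acids first. That would be a real delay in succinate use in this medium, visible in the time course. If all three appeared identical, the concern would be that sampling had missed the informative interval, since every culture might read zero by 24 hours. Hourly samples through growth cover the period when most succinate should disappear and locate exhaustion within it to about an hour, while the later samples show whether any remainder is eventually used. A shared oxygen or pH limit could also compress differences, but shaking, buffering and the modest substrate load make that unlikely to dominate the curves. Four independent cultures per variant provide the scatter against which to judge a difference.

The measurements thus match both aims, the rate of succinate consumption in this medium and the time at which it runs out. Quantifying amino acids or excreted products might later help explain a ranking, but is unnecessary to establish one. Go ahead as planned.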